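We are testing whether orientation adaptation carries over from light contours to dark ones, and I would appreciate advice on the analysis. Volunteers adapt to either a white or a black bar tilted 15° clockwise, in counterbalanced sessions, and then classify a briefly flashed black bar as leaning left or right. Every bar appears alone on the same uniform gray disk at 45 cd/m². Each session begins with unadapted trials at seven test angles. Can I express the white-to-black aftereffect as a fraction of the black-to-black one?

Use that fraction, and keep the test on gray. Transfer can be underestimated when an adaptor brings a background that the test lacks, such as the inducing lines of an illusory contour. In that case the test should be placed among similar lines. Here, all the bars sit on one gray disk, so the numerator and denominator already benefit equally from matching surroundings.

For each volunteer, fit a logistic function to the proportion of rightward responses across the seven angles, and find the angle giving 50%. Do this separately for the adapted and unadapted trials of every session. Their difference is that session's aftereffect. Divide the mean white-to-black shift by the mean black-to-black shift, and obtain a confidence interval by resampling volunteers with their two conditions kept together. Give the paired difference in degrees too.

Provided the black-to-black shift is clearly above zero, a fraction near one indicates that adaptation largely generalizes across polarity. A fraction reliably below one indicates incomplete transfer at the contrasts you used.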